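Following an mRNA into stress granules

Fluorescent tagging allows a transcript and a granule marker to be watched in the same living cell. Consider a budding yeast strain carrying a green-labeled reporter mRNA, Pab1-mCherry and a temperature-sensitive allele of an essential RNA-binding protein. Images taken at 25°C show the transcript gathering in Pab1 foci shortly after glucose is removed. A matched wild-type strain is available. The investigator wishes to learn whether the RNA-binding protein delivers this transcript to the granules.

The conventional design begins with an hour at 37°C to ensure inactivation, but this exposure can suppress the very granules the transcript is meant to enter. Diffuse mRNA may then be mistaken for failed delivery. A heated, fed control offers no protection, since it can lack foci whether or not the cells remain able to make them. The shift should therefore be as brief as the allele allows.

1. Calibrate with wild type. Carry it through steps 2 to 4 using holds of 0, 10, 20, 30 and 60 minutes. Evidence for the inhibition is limited to rich medium in one laboratory, so its onset must be found locally.
2. Divide mid-log cultures grown at 25°C. Keep one portion there and resuspend the other in glucose medium prewarmed to 37°C. The starting choice for the hold is 10 minutes.
3. Wash each portion into media with and without glucose at its current temperature. Wait 10 minutes and image at once.
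4. Score Pab1 foci blind in at least 100 cells per condition in each of three biological replicates. Granule induction equals the starved percentage minus the fed percentage.
5. Adopt a hold only if wild-type induction stays near its unshifted level. When foci are scarce, heat less. Extending starvation risks scoring granules that are already dispersing, which can begin by 30 minutes.
6. Run both strains under the accepted conditions. Measure induction and the fraction of granules containing the transcript, and test each for a genotype-by-temperature interaction. A mutant-specific loss of transcript from granules that still form supports a role in delivery.

These timings concern Pab1 foci, so verify that transcript recruitment also survives the shift in wild type. An unaffected mutant may simply be incompletely inactivated. An hour at a semi-permissive 33°C, or about 2.5 hours of doxycycline with a repressible promoter, provides a second test compatible with granule formation. A negative result becomes informative only when loss of protein or activity has been demonstrated.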